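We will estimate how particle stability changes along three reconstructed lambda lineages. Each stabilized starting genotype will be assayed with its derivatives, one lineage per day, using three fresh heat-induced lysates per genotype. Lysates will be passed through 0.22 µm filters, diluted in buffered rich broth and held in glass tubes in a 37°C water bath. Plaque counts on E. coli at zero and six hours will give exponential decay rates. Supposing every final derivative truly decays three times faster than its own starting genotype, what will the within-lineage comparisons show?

For each lysate, the decay rate will be the natural log of the starting titre divided by the six-hour titre, all divided by six hours. Differences in lysate yield cancel in this calculation, as does any plating efficiency common to both time points.

A slightly warmer bath or a different batch of broth could shift the rates on a given day. To create or hide a difference within a lineage, however, that shift would have to act differently on the starting genotype and its derivatives, and these share the same day, bath, broth and plating cells. Day effects therefore bear on absolute rates between lineages, which we are not comparing here. Variation among individual preparations will appear as scatter across the three lysates.

We will divide each derivative's mean rate by that of its own starting genotype. For illustration, if the starting genotype retains 50% of its titre, a derivative decaying three times faster will retain about 12.5%. Within counting and replicate error, all three lineages should show final derivatives decaying about three times faster, with one third the half-life.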